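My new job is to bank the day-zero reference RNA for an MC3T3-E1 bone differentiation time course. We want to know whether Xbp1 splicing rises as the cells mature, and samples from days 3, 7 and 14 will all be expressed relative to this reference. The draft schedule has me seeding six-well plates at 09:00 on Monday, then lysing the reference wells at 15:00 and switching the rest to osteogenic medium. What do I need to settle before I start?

The reference would be only six hours out from plating. That is about when MC3T3-E1 cells reach the peak of the substantial Xbp1 splicing that passaging itself causes, whether they are lifted with trypsin or EDTA alone. It returns to baseline by 24 hours. With an inflated day zero underneath every ratio, a real rise could look smaller, and unchanged splicing would look like a fall.

Why should replating do this? Attachment and spreading drive at least part of it, but how they activate IRE1, the sensor responsible for the splicing, is unknown. Membrane tension, the cytoskeleton and calcium signals are only possibilities, and I cannot assume that proteins are misfolding. My schedule does not depend on the answer, because the recovery time tells me what to do.

I will seed all the wells on the same plastic at 09:00 on Monday and leave them a full day. At 09:00 on Tuesday I will lyse the reference wells in place, start osteogenic medium in the others, and call that day zero.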